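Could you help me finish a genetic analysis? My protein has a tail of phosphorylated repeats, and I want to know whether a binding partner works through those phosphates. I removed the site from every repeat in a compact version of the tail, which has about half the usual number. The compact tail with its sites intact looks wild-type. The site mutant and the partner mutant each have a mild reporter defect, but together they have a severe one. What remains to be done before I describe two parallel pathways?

You need to test the double mutant at native repeat number. Your present strain has three mutations, since shortening counts as one. Lost repeats can be harmless alone yet turn epistasis into strong synergy, so your healthy control cannot settle this.

Synthesize a full-length array with every site substituted and install it at the endogenous locus. Assay all eight combinations of length, site and partner together, and base the assignment on the full-length strains. If that double mutant resembles the stronger single mutant, a shared pathway is supported. If synergy persists, separate contributions become more plausible.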